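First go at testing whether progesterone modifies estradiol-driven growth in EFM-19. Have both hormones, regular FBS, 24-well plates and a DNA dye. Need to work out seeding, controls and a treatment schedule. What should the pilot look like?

I'd run vehicle, estradiol, progesterone and both together, at two seeding densities. You can start in your regular FBS, since 10% serum usually supplies too little estradiol to saturate the receptor. Seed sparsely and change the medium daily, because breast cancer cells can secrete factors that blunt the estradiol response.

Seed 5,000 and 15,000 per well in 0.5 mL. Four treatments in triplicate at two densities fill one plate. EFM-19 grows slowly, so allow 48 hours for attachment, and seed a separate plate to harvest on treatment day as your baseline.

Start with 1 nM estradiol and 100 nM progesterone, added together in fresh medium, with ethanol matched in every well at 0.1% or less. Replace all the medium and hormones at the start and every 24 hours, vehicle wells included, and harvest replicate plates on days 4 and 8. Daily changes may not help EFM-19, so also leave a set of vehicle and estradiol wells unchanged until day 4. Include cell-free blanks and a cell dilution series to check the dye's linear range. If it is a lysis-based assay, freeze the drained plates and read them together. Feed gently down the wall, since lost cells look like growth inhibition.

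First check that estradiol clearly beats its own vehicle, and choose the density and schedule that sustain the response below about 80% confluence. Then compare the estradiol-induced increase with and without progesterone, using progesterone alone to spot an independent effect. Repeat on three separate passages before drawing conclusions, then try progesterone from 1 to 1,000 nM.

If estradiol does little, or you need progesterone's effect without background estrogen, use 5 to 10% charcoal-stripped FBS in phenol red-free RPMI. Buy some or strip your own with dextran-coated charcoal, and deplete the cells for three days first, or five to seven if needed. A 100 nM fulvestrant control shows whether vehicle growth depends on the receptor, though not whether it is saturated. If progesterone does nothing, blot for its receptor and try 48 hours of estradiol priming, since estradiol induces it.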